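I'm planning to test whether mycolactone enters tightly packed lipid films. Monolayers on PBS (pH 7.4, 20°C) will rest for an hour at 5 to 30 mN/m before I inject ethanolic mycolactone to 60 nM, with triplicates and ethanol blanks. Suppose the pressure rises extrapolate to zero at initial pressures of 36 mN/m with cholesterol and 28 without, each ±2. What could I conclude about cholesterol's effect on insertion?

Let's sketch pressure rise against initial pressure for each film. Where a line reaches zero, we have the maximum insertion pressure, the packing at which mycolactone no longer measurably pushes its way in. Our intercepts differ by 8 mN/m. If the ±2 values are independent standard errors, the difference is uncertain by about 2.8, so the gap is nearly three standard errors. The cholesterol intercept lies 6 mN/m beyond our last point, a modest extrapolation provided the plot is straight.

Could we be watching clumps of mycolactone arrive? It is hydrophobic, and it is briefly concentrated at the needle tip. However, 60 nM is only about 45 ng/mL, and aggregation of small molecules like this is generally a micromolar concern. To create our gap, aggregates would have to survive dilution and dominate the signal differently in the two films. With the same low dose and injection in both, that is unlikely.

We should also ask whether cholesterol merely stiffens the film, since a stiffer film gives a larger pressure rise per inserted molecule. That could substantially change the heights and slopes of our lines, so we cannot read them as amounts bound. But multiplying a line by a stiffness factor leaves its zero crossing where it was. Stiffness that varies with pressure could bend the plot and shift the fit somewhat, but our 30 mN/m measurements check this directly: we expect a rise above the ethanol blank with cholesterol and essentially none without.

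We could therefore conclude that cholesterol lets mycolactone insert into more tightly packed films, raising the limit by about 8 mN/m under these conditions. Against the conventional bilayer-equivalent pressure of roughly 30 to 35 mN/m, this suggests that insertion is feasible in cholesterol-containing membranes and marginal or absent without cholesterol.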